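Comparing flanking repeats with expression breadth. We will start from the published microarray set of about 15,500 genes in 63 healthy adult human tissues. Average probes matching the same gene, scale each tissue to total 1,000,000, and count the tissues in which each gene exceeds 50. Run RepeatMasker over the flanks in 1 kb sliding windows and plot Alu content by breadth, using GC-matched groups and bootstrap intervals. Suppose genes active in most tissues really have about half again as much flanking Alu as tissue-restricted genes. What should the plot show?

Your tissue count responds to a gene's share of the total hybridization signal. Dividing 1,000,000 among 15,500 genes gives a mean of about 65, so 50 is a fairly demanding cut-off in a right-skewed distribution. Strongly expressed housekeeping genes will pass almost everywhere, while some weak but ubiquitous genes will look restricted. Tissues dominated by a few transcripts will also push other genes below the line, although that should cost only a few counts out of 63.

Could this hide your effect? Suppose, as a rough illustration, that a third of your restricted group were really broad genes with the full Alu excess. The observed ratio would fall from 1.5 to about 1.3, which should remain clear with thousands of genes. Erasing it would require the groups to be almost completely mixed, and that is unlikely when their counts differ by dozens of tissues.

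Could the procedure create the signal instead? Alu coverage is measured from genomic sequence, independently of the scaling. With no relationship to expression, your curves would overlap wherever you set the cut-off. A link with expression level could contribute to the separation, but your GC matching limits the most obvious shared influence, and you have stipulated a real difference by breadth.

You should see Alu content rise with breadth, with the broad group above the restricted group across most of both flanks and a dip near the promoter. Expect a ratio approaching 1.5, probably reduced somewhat by misclassification and by whatever share GC matching removes, with bootstrap intervals separating the extreme groups. Your plan should recover the relationship.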